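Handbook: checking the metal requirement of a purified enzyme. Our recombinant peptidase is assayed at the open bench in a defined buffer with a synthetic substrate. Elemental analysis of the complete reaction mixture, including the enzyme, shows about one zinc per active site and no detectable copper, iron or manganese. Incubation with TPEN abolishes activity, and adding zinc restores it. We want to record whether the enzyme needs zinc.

1. Check for copper. In aerated samples, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II), and zinc blocks this too. Samples containing copper therefore need a Cu(I)-selective chelator and its copper-loaded control. This mixture has no copper to remove, so proceed as usual.
2. Run vehicle, TPEN and zinc-preloaded TPEN together, to confirm that inhibition requires unoccupied chelator.
3. Add zinc back to the inhibited enzyme, because recovery shows that it was not permanently damaged.
4. Record the enzyme as zinc-dependent, since zinc is the only candidate metal present.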